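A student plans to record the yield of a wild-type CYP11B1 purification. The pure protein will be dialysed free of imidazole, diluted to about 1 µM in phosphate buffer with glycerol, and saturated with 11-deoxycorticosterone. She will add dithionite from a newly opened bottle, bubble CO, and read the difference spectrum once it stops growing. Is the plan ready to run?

Stale dithionite is the usual worry, but her bottle is new. More troubling is that the sample must undergo a conversion to be seen. A signal with an added condition omits whatever fails that condition. In saturation-transfer NMR, for example, a sugar unit touching a protein registers only if its lines stay sharp, and broadening, probably from exchange between bound and free states, can erase a real contact.

Here the condition is reduction. Unreduced enzyme cannot bind CO, so even a steady plateau can make a good purification look poor.

The plan needs changing, because dithionite reduces only part of CYP11B1 despite saturating substrate. She should replace the steroid with 5 mM Cymal-5, a detergent that permits full conversion. Absolute spectra should show a peak near 448 nm, with no residual peak at 392 nm or bump at 420 nm. Only then should she subtract the reduced spectrum and calculate micromolar concentration, for a 1 cm path, as (ΔA450 − ΔA490) × dilution factor / 0.091.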